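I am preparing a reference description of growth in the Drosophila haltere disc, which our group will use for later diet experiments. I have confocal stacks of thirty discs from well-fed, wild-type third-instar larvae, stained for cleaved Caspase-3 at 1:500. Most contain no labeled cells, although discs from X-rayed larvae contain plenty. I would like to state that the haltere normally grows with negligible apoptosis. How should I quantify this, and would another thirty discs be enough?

Spend the next dissection on a second marker. In larval eye discs, anti-cleaved Caspase-3 can show induced death clearly while missing normal death that anti-cleaved Dcp-1 picks up. Your X-rayed samples therefore confirm that the procedure worked, but leave its baseline sensitivity unknown. Doubling the sample would preserve any bias.

The evidence for Dcp-1's advantage is thin, and labs get conflicting results even in the eye. You will need to test it in halteres yourself.

1. Fix untreated sibling discs together and split them into two wells, since both antibodies come from rabbit.
2. Stain one well for Caspase-3 as before and the other for cleaved Dcp-1 (Cell Signaling, Asp216), beginning at 1:200. Include irradiated discs for each antibody, and counterstain with phalloidin.
3. Collect stacks through the whole epithelium, holding microscope settings constant within each marker's series.
4. Make maximum projections and outline the same anatomical regions in every disc, such as the pouch and hinge. Halteres have no morphogenetic furrow, so do not expect the eye's pattern. A whole-disc value could dilute a small patch.
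5. Set a threshold that captures labeled cells and retain it throughout the series. For each region, calculate index = positive pixels / total pixels. This describes labeled area and does not give deaths per hour.
6. If signal appears, knock down *reaper*, *hid* and *grim* together with a driver active in that region. Labeling due to apoptosis should fall close to zero.
7. Report the marker, location and index, without converting one antibody's values into the other's.

If Dcp-1 reveals specific labeling that Caspase-3 misses, use it for the diet experiments. If neither shows much, say that little apoptosis was detected with either marker under your conditions. That wording leaves room for death that both stains fail to catch.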